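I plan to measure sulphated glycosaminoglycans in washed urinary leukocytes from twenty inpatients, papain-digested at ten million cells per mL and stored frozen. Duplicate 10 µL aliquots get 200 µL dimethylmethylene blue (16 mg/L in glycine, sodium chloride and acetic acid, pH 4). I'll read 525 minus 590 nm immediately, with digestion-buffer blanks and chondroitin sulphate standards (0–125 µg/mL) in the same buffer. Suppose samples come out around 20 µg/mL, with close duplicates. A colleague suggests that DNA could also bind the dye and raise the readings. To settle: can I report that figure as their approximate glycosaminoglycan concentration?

Dimethylmethylene blue changes colour when it stacks along a negatively charged polymer, so its selectivity depends on the conditions and on what else is present. At pH 4, DNA phosphates are fully charged, and the modest salt content of the usual reagent does not reliably prevent binding. The question is whether there is enough DNA to matter against a reading of 20 µg/mL.

A human leukocyte contains roughly 6 pg of DNA, so ten million cells per mL supply about 60 µg/mL, three times the apparent glycosaminoglycan concentration. Washing removes soluble urinary material but retains the nuclei. Papain then digests the histones and leaves the DNA exposed to the dye, and freezing does not remove it. Even if DNA gave only a tenth of the response of chondroitin sulphate by weight, it would contribute about 6 µg/mL. At a third of the response, it would explain the entire reading. Leukocytes do contain chondroitin sulphate in their granules, so some signal is probably real, but its share cannot be recovered from this measurement.

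The planned controls would not reveal the problem. Neither blanks nor standards contain DNA, and both duplicates contain the same amount. Subtracting the 590 nm reading does not help, because binding to DNA also depletes the free dye measured there.

The figure should therefore not be reported as even an approximate glycosaminoglycan concentration, since it is likely to be a substantial overestimate. The remedy is to heat-inactivate the papain, treat aliquots with DNase or Benzonase with magnesium in excess of any EDTA, and reassay against identically treated standards. A DNA-only control at about 60 µg/mL, with and without nuclease, will show the size of the interference and confirm its removal. Dye at about pH 1.5 also greatly reduces the DNA response, and loss of the remaining signal after chondroitinase ABC would confirm it as chondroitin or dermatan sulphate.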